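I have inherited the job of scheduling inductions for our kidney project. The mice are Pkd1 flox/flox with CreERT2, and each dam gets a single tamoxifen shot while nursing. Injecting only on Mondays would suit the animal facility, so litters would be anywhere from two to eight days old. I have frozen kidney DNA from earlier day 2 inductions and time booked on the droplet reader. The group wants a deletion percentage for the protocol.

Can one percentage cover that window? I doubt it. Measured deletion could slide from around 30% to below 10% within a few days, then to about 1% by day 8. Correcting for weight would miss most of that. The pattern is thinly documented, so I must check our own allele on every induction day we allow, across several litters.

I will duplex amplicons inside and outside the floxed segment. Both alleles are floxed, so percent deletion is 100 × (1 − R/R0), with R the inside/outside ratio and R0 the wild-type ratio. Uninduced kidneys will show me the noise, and the frozen DNA will be my positive control.

What if the excised pieces linger as circles? I would count them as undeleted. That means I also need a calibrated recombined-junction assay at each age. For day 8, I will budget DNA for 1% or less and pool wells to at least 100 positives.

If we need substantial deletion, I should ask for injections timed to day 1 or 2.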